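A dissected lymph node comes with a capsule and stubs of vessels, where bacteria can lodge. Grind it up and plate it, and those bacteria seem to have entered the immune tissue. Whenever a sample includes its surroundings, the total exaggerates what belongs to the part of interest.

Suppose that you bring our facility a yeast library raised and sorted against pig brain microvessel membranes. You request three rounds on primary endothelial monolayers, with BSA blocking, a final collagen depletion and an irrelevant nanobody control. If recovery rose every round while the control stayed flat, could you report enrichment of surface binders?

A scraped well, like a ground node, includes more than its target. Extracellular matrix is its capsule, and yeast held there yield colonies just as cell-bound yeast do. Your rising curve could therefore describe mostly the wrong clones.

Microvessel membranes can carry matrix, leaving a library with more matrix binders than surface binders. A flat control cannot exclude this, and late collagen depletion would probably leave most behind.

Whereas bacteria in a node need only be located, these clones must be removed before they multiply. Send us your endothelial cells at least a week early so that we can prepare their decellularized matrix. Every round, from the first, should start with two hours on it at 4°C, with only unbound yeast proceeding to cells. Report surface enrichment once fractional recovery on cells is well above that on matrix.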